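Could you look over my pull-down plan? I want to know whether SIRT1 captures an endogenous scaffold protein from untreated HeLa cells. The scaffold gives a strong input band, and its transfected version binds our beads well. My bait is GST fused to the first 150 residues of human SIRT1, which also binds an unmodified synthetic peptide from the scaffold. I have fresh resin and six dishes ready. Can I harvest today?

Yes, harvest today. Untreated cells can give a false negative when a sirtuin bait holds its substrate through an acylated lysine. Cellular enzymes may have removed that group before harvest, leaving protein that blots well but binds poorly. That situation calls for giving the living cells nicotinamide first.

Your fragment, however, ends before the catalytic domain, and it binds an unmodified peptide. The contact you are testing needs no acyl group, so you have no modified form to build up.

Lyse the cells cold in a buffer containing 150 mM NaCl, 1% NP-40 and protease inhibitors. Clear the extract and save some as input. Rotate about 500 µg of lysate with 30 µg of immobilized fragment overnight at 4°C, and set up an identical tube with GST alone. Wash five times, elute in sample buffer and blot for the scaffold.

A band on the fragment beads that is absent from the GST beads supports association with this region. It does not tell you whether SIRT1 also deacetylates the scaffold.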